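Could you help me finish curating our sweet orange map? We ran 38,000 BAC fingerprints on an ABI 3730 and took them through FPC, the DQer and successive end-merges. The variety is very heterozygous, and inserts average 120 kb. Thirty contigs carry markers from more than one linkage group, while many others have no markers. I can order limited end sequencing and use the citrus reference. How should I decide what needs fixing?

Start by calculating questionable (Q) clones divided by total clones for every contig, including those without markers. Anything around 20% or higher deserves inspection, unless it is tiny with one Q. The DQer does not clear these away: it just retries stricter cutoffs, which strong false joins from the original build can survive. Retracing your merges would miss them.

Sequence first along Q-rich contigs with marker conflicts, then along the other Q-rich and conflicting contigs. Include late merges and a random low-Q batch. Other groups have had mixed results, so use that batch to check whether the ranking helps and to adjust your threshold.

Mask repeats and keep unambiguous, correctly oriented end pairs within 240 kb. Let those decide. Two or more clones on each of two chromosomes mean a chimera, and you should also look for far-apart clusters on one. Many marker conflicts will involve just one clone, which you can remove or reassign. Allelic clones will share a reference interval.

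Try 1e-60 on confirmed chimeras, but be ready to cut most by hand. Finish by checking that every piece has one location.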